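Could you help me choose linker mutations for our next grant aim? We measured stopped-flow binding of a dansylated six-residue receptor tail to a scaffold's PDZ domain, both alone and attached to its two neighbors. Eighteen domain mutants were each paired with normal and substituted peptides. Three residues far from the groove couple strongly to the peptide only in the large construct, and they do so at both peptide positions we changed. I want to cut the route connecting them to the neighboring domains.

Before designing linker mutants, find out whether those three couplings survive with a longer peptide. Coupling belongs to the entire complex, dye included. Strong distal signals can vanish on extension even when affinity barely changes, and your two substitution sites share the same short ligand.

1. Order a roughly fifteen-residue native tail with the same label and substitutions.
2. Repeat the three residues' cycles, plus some near-zero controls, in both constructs at both lengths.
3. Obtain Kd = koff/kon from phases belonging to one conformation, recording which.
4. Calculate RT ln[(Kp × Kl)/(Kw × Kpl)] for protein mutant (p), ligand mutant (l), wild type (w) and double mutant (pl). Negative means greater-than-additive weakening.
5. Subtract isolated from multidomain couplings at each length, replicating cycles and propagating errors. Differences below roughly 0.2–0.3 kcal/mol are unconvincing.

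Build the aim around differences that persist, and report any others as specific to the hexapeptide complex. Evidence on length dependence is narrow, so only your own measurements can tell you which targets will remain.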